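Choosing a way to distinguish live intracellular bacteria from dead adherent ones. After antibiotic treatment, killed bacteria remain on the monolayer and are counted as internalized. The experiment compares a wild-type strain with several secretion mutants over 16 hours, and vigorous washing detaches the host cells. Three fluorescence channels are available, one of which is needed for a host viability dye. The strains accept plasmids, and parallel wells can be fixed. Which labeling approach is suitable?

Use an arabinose-inducible GFP plasmid, provided it leaves secretion intact, and induce only after the antibiotic has killed the extracellular bacteria. Protected, live bacteria then turn green while dead adherent ones stay dark, so vigorous washing is unnecessary.

For a susceptible organism such as P. aeruginosa, start with 200 µg/mL amikacin for an hour, then add 0.2 to 1% L-arabinose, keeping both present throughout. Allow one to two hours for signal, and add them as concentrates to spare the monolayer. Use propidium iodide for host viability and the third channel for a gentle nuclear stain.

In P. aeruginosa, this induction can reduce type III secretion and cytosolic spread, making wild type resemble a secretion-null mutant. That may vary with strain and construct, so first compare wild-type secretion with and without arabinose, and spread against a type III promoter GFP reporter. If either drops, use that reporter for secretion-competent strains, including effectorless mutants, and reserve induction for mutants that cannot activate it.

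Check that all strains have similar antibiotic susceptibility, induction where used and plasmid retention over 16 hours. With inducible GFP, uninduced infections and cell-free wells treated with antibiotic before arabinose should both stay dark. Secretion-dependent promoters miss bacteria with secretion switched off, so don't compare counts or brightness between labels. Because GFP persists in bacteria that die after induction, exclude host cells once they become permeable, and induce separate wells late to assess survival at the endpoint.

If induction proves uneven, use constitutive GFP and stain fixed parallel wells with an antibacterial antibody without permeabilization. External bacteria will carry both labels and internal ones only GFP. This establishes location rather than viability, so pair it with colony counts.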